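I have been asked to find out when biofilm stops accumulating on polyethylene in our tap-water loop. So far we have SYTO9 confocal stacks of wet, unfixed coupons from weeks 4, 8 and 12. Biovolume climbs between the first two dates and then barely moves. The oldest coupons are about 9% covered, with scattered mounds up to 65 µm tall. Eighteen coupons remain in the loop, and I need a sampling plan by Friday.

Before I call this a plateau, I need to see inside those mounds. Even sparse, thin biofilm can contain clusters that stain only at the surface, so cells could multiply several times over while biovolume stays put. Projections hide dark cores, and my replicates would all share the error. Today I will open XZ and YZ sections through the largest mounds from each date.

I also need a measurement independent of the images. I will halve every coupon I pull, image one half, and sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. That suspension gives me flow cytometry counts and intracellular ATP, which is total ATP minus ATP in a 0.1 µm filtrate. Amount per area is concentration × pooled volume ÷ sampled area.

If those values climb and the mounds look hollow, I will take my trend from them and call biovolume a lower bound. Dark cores could also be cavities or light attenuation, so I will test whether longer staining brightens them.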